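Colony counting is meant to reveal how many yeast cells survive a stress. Candida mutants lacking the sugar trehalose, however, also die in the saline used to dilute them, probably from osmotic shock. The count reads low because a supposedly inert step has acted on the cells.

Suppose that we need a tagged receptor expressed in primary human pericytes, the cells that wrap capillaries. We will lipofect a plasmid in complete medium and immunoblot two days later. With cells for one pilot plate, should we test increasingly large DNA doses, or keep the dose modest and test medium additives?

Here the supposedly inert step is introducing DNA. The related endothelial and smooth muscle cells probably sense it and suppress the transgene, so pericytes may do likewise. Weak expression would then be mistaken for poor delivery, and extra DNA might not help.

Choose the second pilot. Unlike saline, the DNA cannot be replaced, so target the response. In aortic endothelial cells, the TBK1/IKKε inhibitor MRT67307 at 5 µM improves expression four- to fivefold. For pericytes this needs testing. Titrate from zero to 5 µM, with 2.5 and 5 µg DNA per million cells. Add inhibitor at lipofection, replenish it after a four-hour rinse, and remove it at 24 hours. Blot at 48 hours, and adopt the lowest doses that give adequate protein in healthy cells.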